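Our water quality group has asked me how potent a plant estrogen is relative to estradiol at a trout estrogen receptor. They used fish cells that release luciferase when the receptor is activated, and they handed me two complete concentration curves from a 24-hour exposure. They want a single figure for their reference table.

Most people would just divide the EC50s. But this signal accumulates, so a slower compound may keep gaining potency after the faster one settles. Whether that happens here needs checking. I'll run matched full curves at 8, 24 and 48 hours, then test whether the log EC50 ratio changes with time across independent experiments. I'll also compare onset using early target transcription at each compound's 24-hour EC80. A steady ratio gets one entry for that window, while a moving one gets an entry per time. Meanwhile, I'll warn that other exposures could give very different figures.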